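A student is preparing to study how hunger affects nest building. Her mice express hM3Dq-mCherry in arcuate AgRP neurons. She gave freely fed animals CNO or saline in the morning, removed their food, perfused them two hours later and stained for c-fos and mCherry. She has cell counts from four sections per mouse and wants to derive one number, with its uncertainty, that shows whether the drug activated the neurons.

These counts arise from a chain of events: CNO binds the receptor, a signal reaches the nucleus, and c-fos protein accumulates until the cell scores as positive. With a Gs-coupled DREADD in AgRP neurons, that chain can stop short. CREB is phosphorylated without detectable c-fos induction, so phosphorylated CREB must be counted instead. Her receptor, hM3Dq, couples to Gq, which depolarizes these cells and induces c-fos. The usual count is therefore appropriate.

Let b be the probability that a labelled cell is positive after saline. If CNO turns a fraction a of the remaining cells positive, the probability becomes b + a(1 − b). The treatment difference is a(1 − b), which is close to a when the baseline is low, as in fed mice.

Estimate each mouse's probability by pooling its sections and dividing double-positive cells by all mCherry-positive cells. Because treatment was assigned to animals, each mouse contributes one value. Subtract the saline mean from the CNO mean and calculate a Welch 95% confidence interval. An interval wholly above zero supports activation.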